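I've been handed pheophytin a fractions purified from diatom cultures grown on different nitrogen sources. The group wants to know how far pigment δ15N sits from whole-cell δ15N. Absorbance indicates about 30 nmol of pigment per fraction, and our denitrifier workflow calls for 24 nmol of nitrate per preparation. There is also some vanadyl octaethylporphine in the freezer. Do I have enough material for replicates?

At 10% conversion I couldn't fill even one vial, but I shouldn't borrow that figure. Poor persulfate yields probably come from insufficient base. With enough hydroxide, even the dried, hydrophobic vanadyl standard converts almost fully without UV.

So I'll make 0.05 M recrystallized potassium persulfate in 0.5 M NaOH and budget 24/4 = 6 nmol of pigment per vial. That allows five preparations per fraction. Each gets dried in combusted glass, sealed with 1 mL of reagent, and autoclaved for 55 minutes at 120°C, alongside the standard and full blanks.

My fractions are natural extracts, though, and complete conversion without UV isn't established for those. I'll keep six hours of irradiation in dichloromethane before drying, using minimal solvent, and run unirradiated splits too. Only matching yields and δ15N would let me drop it.

Chemiluminescence will give me the nitrate, and my yield is the blank-subtracted amount divided by 24 nmol. If that disappoints, I'll check the hydroxide first. I also want the standard within 0.4‰ of its elemental analyzer value.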